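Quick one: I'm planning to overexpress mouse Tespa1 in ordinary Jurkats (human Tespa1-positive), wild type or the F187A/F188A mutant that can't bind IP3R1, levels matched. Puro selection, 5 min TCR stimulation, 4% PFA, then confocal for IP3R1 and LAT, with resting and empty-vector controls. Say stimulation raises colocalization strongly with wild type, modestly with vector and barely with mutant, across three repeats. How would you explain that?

If this result were to mislead you despite good controls, the first place I would look is the Jurkats' own Tespa1, since matching the two mouse proteins says nothing about what the human protein contributes. It is present in all three lines, however, and the vector line measures its effect. To create the difference between wild type and mutant, it would have to change substantially and in opposite directions in those lines, which there is little reason to expect. Its more natural effect would be to support recruitment in the mutant cells and hide a defect. Instead, the mutant falls below vector, which is informative: a merely inactive protein should resemble vector.

The other step I would question is the imaging. Jurkats have a thin rim of cytoplasm, and confocal microscopy cannot separate ER immediately beneath the plasma membrane from LAT within it, so spreading or LAT clustering could raise overlap without specific recruitment. That could contribute to the rise from rest. To explain your whole ranking, though, the two matched constructs would have to shift cell geometry or clustering strongly in opposite directions. That is less likely than an effect on the IP3R1 interaction you deliberately disrupted, although the images show proximity rather than direct binding.

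The likeliest explanation is that Tespa1 links IP3R1 to the activated LAT signalling complex, and that the mutant acts as a dominant negative. Endogenous Tespa1 gives the modest increase with vector. Extra wild-type protein recruits more IP3R1, suggesting that Tespa1 is normally limiting and that the mouse protein works with the human partners. F187A/F188A can presumably still dock at the LAT complex through PLCγ1, but cannot bring IP3R1 with it, so in excess it displaces endogenous Tespa1 and pushes recruitment below the vector level. That competition is an inference, but it accounts for all three results.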